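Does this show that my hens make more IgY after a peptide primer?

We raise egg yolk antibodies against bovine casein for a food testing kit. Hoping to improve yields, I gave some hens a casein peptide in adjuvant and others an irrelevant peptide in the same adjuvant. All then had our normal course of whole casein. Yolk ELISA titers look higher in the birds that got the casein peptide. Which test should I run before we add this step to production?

Most people would reach for a t test on log titers, but that cannot tell you which group moved. An irrelevant peptide can itself lower the response to a later protein immunization by roughly threefold, making a useless primer look good. This can happen even if it has no homology to the antigen and provokes nothing detectable after priming alone.

Repeat with a concurrent third group primed with adjuvant only, and give all hens the same casein course. Call the mean log10 titers T for the casein peptide, C for the irrelevant peptide and A for adjuvant only. Your present gap is T − C = (T − A) + (A − C), and only T − A is a gain from your peptide.

Run an ANOVA with Tukey intervals. Claim improvement only if T exceeds both A and C. If T is near A and C is lower, your control suppressed the response. Wide intervals settle nothing.

The evidence for suppression is thin and comes from mice, so let the third group show whether it happens in hens.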